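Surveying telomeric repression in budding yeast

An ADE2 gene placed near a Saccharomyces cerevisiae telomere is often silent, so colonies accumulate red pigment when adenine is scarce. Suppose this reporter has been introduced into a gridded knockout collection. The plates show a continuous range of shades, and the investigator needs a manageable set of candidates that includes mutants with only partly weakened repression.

Score growth on medium without adenine, and make it the provisional basis for choosing candidates. Pin four replicates of each strain with wild-type, mildly defective and severely defective controls, and read the plates when the mild control pulls ahead of wild type. Sort colony sizes into strong, intermediate, marginally increased and wild-type classes. Retain the upper two in full, without demanding a colour change or setting aside places for pale colonies.

Pigment is an indirect signal that knockouts may disturb for reasons unrelated to repression. With the comparable centromeric ade6+ reporter of fission yeast, this matters little for severe defects, which either readout finds. Among partial defects, however, growth gives about four times the proportion of known silencing genes that colour does.

That estimate has a slender basis and should not be assumed for another species or locus. Score colour too, and work out the share of established telomeric silencing genes in every class of both readouts. Use those shares to confirm the choice of readout, and extend the cutoff until established genes cease to appear.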